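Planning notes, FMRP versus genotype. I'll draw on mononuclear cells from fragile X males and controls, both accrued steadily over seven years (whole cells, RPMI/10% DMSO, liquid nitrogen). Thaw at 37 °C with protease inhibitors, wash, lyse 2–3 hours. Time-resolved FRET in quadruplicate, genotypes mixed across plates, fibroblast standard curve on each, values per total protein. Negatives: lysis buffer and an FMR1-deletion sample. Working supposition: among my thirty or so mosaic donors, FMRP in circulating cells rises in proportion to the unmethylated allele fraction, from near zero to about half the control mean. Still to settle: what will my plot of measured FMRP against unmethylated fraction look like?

Time-resolved FRET gives a signal when two labelled antibodies bind the same FMRP molecule, so within the standard curve's range it tracks FMRP concentration. Dividing by total protein corrects for differing cell recovery, and the deletion sample defines zero in a real lysate.

Could seven years of storage bend the relationship? Older vials would have to lose substantial FMRP relative to total protein, and vial age would have to track methylation. Degradation is effectively halted in liquid nitrogen, and patients and controls span the same years, so neither is likely. Losses during thawing and lysis are limited by the inhibitors and shared by all samples, while mixing genotypes across plates keeps plate differences out of the slope.

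If my supposition holds, the plot will be a roughly straight, rising line, starting near the deletion sample's level in almost fully methylated donors and reaching about half the control mean in the least methylated. The thirty or so points will scatter with ordinary donor and assay variation, and the lowest may be indistinguishable from background.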